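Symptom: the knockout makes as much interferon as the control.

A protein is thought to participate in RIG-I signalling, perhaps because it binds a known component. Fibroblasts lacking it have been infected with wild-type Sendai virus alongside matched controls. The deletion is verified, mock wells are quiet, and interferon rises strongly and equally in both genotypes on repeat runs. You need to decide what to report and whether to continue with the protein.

The usual response is to declare the protein dispensable, which assumes that a strong signal makes a sensitive test. Wild-type Sendai readily exposes the absence of MAVS, but it can hide the absence of a protein carrying only part of the response. Repeating the same infection will preserve that blind spot.

Main remedy: Broaden the stimulation. Infect both genotypes with wild-type virus and with established attenuated strains lacking functional C or V antagonists, using a common dose and collection time. In parallel, test Newcastle disease virus and transfected in vitro-transcribed double-stranded RNA, the latter being free of viral proteins. Probe MDA5 with encephalomyocarditis virus or long poly I:C transfection.

NF-κB check: Quantify IL-6 together with IFNα and IFNβ. Start with supernatants already in the freezer, because IL-6 can drop even under wild-type infection. Corroborate a drop through NF-κB DNA binding or IκBα transcripts. Intact interferon does not cancel this finding.

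IRF check: Do not stop at normal IRF3 dimerisation. Monitor IRF7 through IFNα subtypes other than α4, pairing transcripts with secreted protein. Take early samples, as the genotypes can swap transcript rankings by 24 hours. For phosphorylation, supply IRF7 equally to both lines, since unstimulated fibroblasts hold little. Stimulation destroys IRF7, so use the time-zero total as the denominator for every phospho-IRF7 value.

Confirmation: Re-express the missing protein and look for recovery under a condition that uncovered the defect. Also determine whether virus replicates more freely in the knockout.

Reporting: With the original data alone, state that secretion was unchanged for that virus, dose and time, leaving a RIG-I role undecided. Several rescuable defects support involvement, with any remaining interferon pointing to a second route. Normal results for all stimuli and branches support dispensability in this cell type, without excluding redundancy.

Limits: This behaviour is documented for TRAF6 in mouse fibroblasts, with few repeats. Its mechanism, prevalence and usual size are unknown, so rely on your own side-by-side comparison.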